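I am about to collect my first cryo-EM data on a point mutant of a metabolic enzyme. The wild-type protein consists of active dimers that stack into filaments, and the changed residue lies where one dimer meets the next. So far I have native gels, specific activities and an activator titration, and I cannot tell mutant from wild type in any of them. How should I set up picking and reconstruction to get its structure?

Results like yours can come from either filaments or much smaller species. An activity assay counts turnover, which free dimers can supply, often with normal activation. A native gel shows oligomers that persist during electrophoresis, which need not mean long filaments in ice. Your mutant could thus be almost entirely dimeric on grids, where a filament tracer would miss it.

The residue's position is the better guide, so plan for single particles.

1. Melt both proteins side by side, and calculate ΔTm = Tm(mutant) − Tm(wild type). A clear drop strengthens the warning, although a destabilized domain can also cause it.
2. Pick blobs the size of a dimer, using a box about 1.5–2 times its longest axis. Run a larger pick for pairs of dimers, and leave helical symmetry off.
3. Examine raw images and reference-free classes, and trace filaments only if you find some.
4. Compare with wild type frozen at the same concentration in the same buffer.
5. Check solubility with activator, then screen that condition separately.

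The evidence for this advice is limited, and some interface mutants keep their filaments, so let your images decide.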